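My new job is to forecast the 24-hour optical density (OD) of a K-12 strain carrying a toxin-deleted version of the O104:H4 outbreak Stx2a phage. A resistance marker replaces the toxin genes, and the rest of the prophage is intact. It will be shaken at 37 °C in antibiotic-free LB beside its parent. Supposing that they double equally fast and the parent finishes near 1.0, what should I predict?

Antibiotic stress would be the obvious concern with a marked strain, but this broth contains none. The weaker link is projecting an endpoint from an early rate when the cells carry a dormant lethal programme. Early growth says little about whether that programme will stay quiet as conditions change. This prophage keeps its induction and lysis genes, so a forecast of 1.0 could be severalfold too high, and I might then explain the gap as metabolic burden.

With the undeleted phage, K-12 can match its parent exponentially and still crash soon after growth levels off, to roughly 10-30% of the parent's final OD. The apparent cause is induction without any added agent. I wouldn't borrow that forecast for 933W, an Stx2a phage whose lysogens can release no detectable phage uninduced. For my derivative it is probable, but untested.

I'll provisionally predict overlapping early curves, a peak near the onset of stationary phase, and a finish around 0.1 to 0.3. To check, I'll record a complete pilot curve and compare phage-to-chromosome qPCR ratios in the exponential starter and final whole culture. If induction is responsible, the ratio should climb as OD drops. Any other medium gets both checks before I blame metabolism.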